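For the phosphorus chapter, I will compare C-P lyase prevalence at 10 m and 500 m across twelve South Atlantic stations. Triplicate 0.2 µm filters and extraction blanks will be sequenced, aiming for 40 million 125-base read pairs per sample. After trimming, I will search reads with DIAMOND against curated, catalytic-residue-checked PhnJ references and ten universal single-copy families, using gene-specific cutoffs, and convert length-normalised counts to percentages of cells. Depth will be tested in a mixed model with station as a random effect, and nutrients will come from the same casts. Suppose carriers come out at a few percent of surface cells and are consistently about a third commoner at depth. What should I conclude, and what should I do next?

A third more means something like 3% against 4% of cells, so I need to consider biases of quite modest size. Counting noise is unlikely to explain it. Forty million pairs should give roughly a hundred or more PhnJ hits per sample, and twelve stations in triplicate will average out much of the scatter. Replication cannot tell me whether I am counting the right thing, however. I am letting short matches to one gene stand for an enzyme built from several, so I should ask whether its other parts are there too. Most of my DNA comes from non-carriers, and even a tiny rate of mistaken matches could rival the true signal. Curating full-length references does not exclude that. Because the communities differ between depths, such a background could create or reverse a difference of a third.

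My next step is to run phnI and phnM through the same pipeline, correcting for gene length and copies per genome. Real carriers should give ratios near one within each sample, matching taxa and the same change with depth. Two genes agreeing will not suffice if a third required one contradicts them. In that event I will present all three, tentatively preferring the lower, taxonomically credible values. Until this comparison is done, I will claim neither pathway prevalence nor deep enrichment.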